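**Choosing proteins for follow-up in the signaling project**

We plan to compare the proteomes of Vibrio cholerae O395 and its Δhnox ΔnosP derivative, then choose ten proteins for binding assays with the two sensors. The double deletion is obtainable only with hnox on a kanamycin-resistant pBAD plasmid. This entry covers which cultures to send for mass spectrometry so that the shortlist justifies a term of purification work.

1. **Remove the plasmid first.** Passage in plain LB, replica plate with and without kanamycin, and keep sensitive clones. This mutant grows nearly normally once cured, so depletion would needlessly bring leftover H-NOX and a change of medium into the comparison.
2. **Sequence the genome before and after curing.** This separates construction changes from those acquired during passage. The strain has a small unintended deletion in the succinate transporter gene nadC at both stages, which belongs in its reported genotype.
3. **Restore nadC, confirm expression and measure growth.** This tests for a suppressor. Growth stays the same, so the cured strain's survival does not depend on losing nadC.
4. **Include a strain lacking only nadC.** That deletion does not significantly shift several transcripts altered in the double mutant, but a proteome needs its own control.
5. **Grow five strains without kanamycin or arabinose.** Matching conditions lets you compare wild type, Δhnox, ΔnosP, ΔnadC and the cured mutant directly.
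6. **Filter before purifying.** Changes shared with ΔnadC may reflect the transporter. Choose the ten proteins from changes that this control does not reproduce.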